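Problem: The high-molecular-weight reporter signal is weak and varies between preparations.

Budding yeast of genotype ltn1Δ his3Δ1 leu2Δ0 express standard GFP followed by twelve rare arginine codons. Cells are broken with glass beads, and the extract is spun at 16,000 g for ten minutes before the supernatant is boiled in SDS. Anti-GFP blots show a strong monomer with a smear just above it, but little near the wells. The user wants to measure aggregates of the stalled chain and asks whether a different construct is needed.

Action: Keep the construct and change the spin.

The choice of reporter becomes a problem when Ltn1 is active. Lysines must then be removed to protect the stalled chain from ubiquitylation, and GFP accumulates poorly without them. It can acquire CAT tails yet show no aggregates in plain extracts. That situation calls for a more tolerant carrier, such as lysine-free Protein A ZZ stalled on a ribozyme-cleaved message.

This strain lacks LTN1, however, and its GFP retains its lysines. The stalled chain already escapes Ltn1, and the strong monomer confirms that it accumulates. An ordinary reporter is sufficient.

The likely loss is in the centrifuge, because aggregates sediment at 16,000 g. Prepare fresh extract and clear it at about 1,000 g for five minutes. Boil in SDS, leave the stacking gel attached and transfer everything. Assess the slow aggregate smear separately from the tailed smear next to the monomer. Include a strain that also lacks RQC2, in which both smears should vanish, and continue with the same plasmid.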